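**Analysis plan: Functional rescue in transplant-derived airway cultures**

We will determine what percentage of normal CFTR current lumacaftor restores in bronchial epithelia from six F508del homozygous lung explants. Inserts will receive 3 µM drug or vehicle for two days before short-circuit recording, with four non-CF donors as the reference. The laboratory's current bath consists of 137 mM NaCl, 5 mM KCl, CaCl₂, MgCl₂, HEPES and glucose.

The obvious approach is to keep this bath and trust normalization to cancel buffer effects. However, it lacks phosphate, which leaves lumacaftor-rescued airway current roughly two- to threefold lower without reducing the wild-type denominator.

Both baths will therefore contain 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, with KCl cut to 0.1 mM. Apical sodium will stay because the enhancement needs it. From CFTRinh-172-sensitive currents, we will report 100 × I(lumacaftor)/I(non-CF) beside the vehicle result. As the effect's size is not well established, matched phosphate-free inserts will measure it in our donors.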